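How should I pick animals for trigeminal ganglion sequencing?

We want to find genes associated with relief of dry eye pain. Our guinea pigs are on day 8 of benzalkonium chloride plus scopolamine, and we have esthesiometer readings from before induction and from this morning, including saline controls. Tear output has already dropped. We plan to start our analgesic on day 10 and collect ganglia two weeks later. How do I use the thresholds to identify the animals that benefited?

Most people would subtract each animal's starting threshold from its final one and select the largest decreases. On your schedule, that would mislabel the samples. Around day 10, these corneas barely respond to touch, probably because of acute injury. By day 21 they are hypersensitive, even though dosing has continued. Nearly every animal could appear to worsen, and your gene list might reflect wound healing. Move the baseline as follows.

1. Keep your pre-induction readings and saline group. Confirm veterinary monitoring and humane endpoints now, since individual ulcers can worsen.
2. For animals near 350 g, give 0.2% benzalkonium chloride to both eyes three times daily and 0.5 mg scopolamine hydrobromide subcutaneously four times daily.
3. Let the numb period pass without allocating animals or concluding that the nerves are permanently lost.
4. Measure baseline on day 21. Record spontaneous blinking and eyelid opening before touching the eye. Work down from 60 mm in 5 mm steps until two touches out of three cause a blink. Established animals respond at around 50 mm, and normal ones at around 25–30 mm.
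5. Randomize when swelling and ulcers have mostly gone, staining and reduced tears remain, and sensitivity is above that of controls. Otherwise, reassess welfare and try again later.
6. Administer drug or vehicle from day 22 to day 35, keeping both inducing agents running until tissue collection.
7. Judge benefit against vehicle animals tested that day. They should remain hypersensitive and may approach the 60 mm limit. Label an animal as improved only if its threshold moves toward normal without corneal deterioration, or you may sequence injury and call it relief.

This schedule has only been supported in male albino guinea pigs in one laboratory, and the exact turning point is unknown. If your doses or species differ, track sensitivity and slit-lamp findings in a pilot lasting at least three weeks before paying for sequencing.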